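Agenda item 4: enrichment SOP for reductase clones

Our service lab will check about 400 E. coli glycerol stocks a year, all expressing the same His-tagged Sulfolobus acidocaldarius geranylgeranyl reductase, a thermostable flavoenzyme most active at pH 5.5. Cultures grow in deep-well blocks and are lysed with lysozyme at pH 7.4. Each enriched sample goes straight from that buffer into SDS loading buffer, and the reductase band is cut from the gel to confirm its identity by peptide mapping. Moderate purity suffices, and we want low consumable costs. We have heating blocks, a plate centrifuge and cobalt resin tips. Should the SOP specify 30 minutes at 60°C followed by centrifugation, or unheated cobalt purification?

Your reductase only has to reach the gel as an intact, reasonably prominent polypeptide, so what matters is where it might be lost on the way. Lysozyme releases the soluble enzyme into the pH 7.4 buffer. Anything in unbroken cells or inclusion bodies stays behind, but cobalt tips would miss that material too.

Heating is the step where the routes differ. Sulfolobus acidocaldarius grows at around 75 to 80°C, so 60°C should leave its enzyme folded while many host proteins aggregate. The pH 5.5 optimum describes catalysis and does not imply precipitation at pH 7.4, particularly as the organism keeps its cytoplasm fairly close to neutral. Some flavin might dissociate, but you are not measuring activity, and SDS would strip a noncovalent cofactor anyway. Half an hour under these conditions should also cause too little deamidation or backbone cleavage to compromise identification.

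At centrifugation you discard the pellet, which may trap some reductase along with debris and denatured protein. That would matter for measuring yield, but an overexpressed protein can tolerate a sizeable loss and still give a band to cut. A plate centrifuge should clear the coarse aggregates adequately. The supernatant then goes directly into loading buffer, with no acidification or storage step in which the enzyme could drop out.

On the gel, residual lysozyme runs at about 14 kDa, far below a reductase of roughly 50 kDa. Some surviving host protein may share the slice, but peptide mapping can identify the dominant archaeal sequence against that background. Cobalt would buy you purity you do not need, at the price of 400 tips a year plus washing and elution.

Specify 30 minutes at 60°C followed by centrifugation, and take the supernatant into SDS loading buffer. I am confident this will meet your identification needs at the lower cost.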